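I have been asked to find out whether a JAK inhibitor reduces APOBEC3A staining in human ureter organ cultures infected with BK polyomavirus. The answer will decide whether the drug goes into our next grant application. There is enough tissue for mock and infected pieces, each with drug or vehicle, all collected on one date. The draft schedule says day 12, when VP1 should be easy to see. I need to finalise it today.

I can't measure suppression unless the infected vehicle arm has responded. Even at day 14, viral proteins can be everywhere with APOBEC3 barely detectable, so day 12 would probably compare two blanks.

I'll fix everything around day 21, when infected cells are being extruded. I'll co-stain for VP1 and score their virus-negative neighbours, where most signal belongs, separately from infected and distant cells, against mocks. That date is only thinly supported, so I'll require extrusion and APOBEC3A in the vehicle arm before judging the drug.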